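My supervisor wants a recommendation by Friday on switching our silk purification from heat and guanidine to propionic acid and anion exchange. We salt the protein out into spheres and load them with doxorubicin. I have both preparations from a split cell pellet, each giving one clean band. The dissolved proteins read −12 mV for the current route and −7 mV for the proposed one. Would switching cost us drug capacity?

Those two readings cannot answer the question, because their order may flip when spheres form. Skipping guanidine after acid extraction can yield spheres roughly twice as negative that hold over one and a half times as much doxorubicin. That expectation has little replication behind it, so I need our own sphere data.

On Monday I will compare the stocks by circular dichroism, both at 1 mg/ml, since extra beta-sheet may alter packing. Then I will combine one volume of each with ten of 2 M potassium phosphate, pH 8.

Tuesday's measurements matter most. I will take sphere zeta potentials in 10 mM NaCl, inspect porosity by electron microscopy, and start overnight incubations of 1 mg spheres in 1 ml of 25 µg/ml doxorubicin, alongside rhodamine B as a neutral control. On Wednesday, drug missing from the supernatant divided by sphere mass gives the capacity.

Should we prefer small, smooth spheres, I can precipitate the acid stock and redissolve it in 6 M guanidine thiocyanate before dialysis. Whether that also equalizes charge and loading remains untested.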